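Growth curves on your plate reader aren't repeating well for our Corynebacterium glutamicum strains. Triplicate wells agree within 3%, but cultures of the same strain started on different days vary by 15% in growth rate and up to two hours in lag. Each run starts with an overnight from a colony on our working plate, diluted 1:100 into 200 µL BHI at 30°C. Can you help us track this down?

The likeliest cause is the state of your inoculum, since the tight triplicates suggest the reader is measuring consistently. Colonies age on a working plate, overnights spend different times in stationary phase, and a fixed 1:100 dilution passes those differences on.

Streak from the freezer for each run and use colonies of a fixed age, such as 48 hours. Grow a 16-hour overnight in a baffled flask, dilute to an OD600 of about 0.3 in fresh BHI, and grow for three to four hours. Start the wells from this exponential culture at a cuvette OD600 of 0.05 in prewarmed medium.

The next suspects are the BHI, which varies with lot and autoclaving, and aeration, since C. glutamicum readily becomes oxygen limited in 200 µL. Use one filter-sterilized batch, try 100 to 150 µL with fast continuous shaking, and fill the outer wells with water. Always fit rates over the same low, blank-subtracted OD range.

To separate the causes, run your old and new preculture methods side by side on three days, with three independent cultures each. If only the new method repeats, you have your fix. If everything shifts together despite using one BHI batch, check the reader's temperature with an independent probe and send us the raw curves. A reference strain on every plate will help correct any remaining daily variation.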